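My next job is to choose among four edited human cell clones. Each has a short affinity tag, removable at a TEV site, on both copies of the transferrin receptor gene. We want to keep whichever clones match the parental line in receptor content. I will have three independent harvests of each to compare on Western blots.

Ranking untreated lanes could cost me a good clone. Tagged GluA2 in mouse brain looks depleted on blots until its tag is removed, for reasons still unresolved. Whether our receptor shares that behavior is something I must test. I'll give clone and parental lysates either TEV or vehicle before denaturing, verify complete cutting, and blot them side by side with an antibody to the retained receptor. After normalizing the whole band region to loading, I'll choose clones by their ratio to the parent in the TEV-treated lanes.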